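In respirometry of fresh human peripheral blood mononuclear cells (PBMCs), digitonin titration with rotenone, succinate and ADP gives a biphasic response. The usual approach takes the dose at peak respiration, but limited evidence indicates that this is too much for PBMCs. The error shows when a full run compares ADP-stimulated capacity (P) with uncoupled capacity (E). Too little digitonin leaves P below E, too much puts E below P, and a large excess lowers both.

**Why it happens**

Incomplete permeabilization is a possible reason for low P. How extra digitonin lowers E is unknown. E is read after oligomycin and the uncoupler FCCP, which could also depress it, so low E alone doesn't prove an overdose. Equal P and E is a working assumption for healthy PBMCs.

**What to do**

1. Use enough cells. A density of 5 million/mL works, whereas most per-cell rates read low at 1 million/mL.
2. Isolate and run cells promptly, matching pilot and study delays. P falls when isolation waits a day at room temperature, and the peak dose with ADP falls after about two. Refrigerated samples also lose capacity by two days.
3. Use titration only to bracket doses. Without ADP, the response is not biphasic and peaks at a lower dose, which also needs testing.
4. Split a healthy sample and compare full runs at your candidate dose and a lower one. A workable starting range is 3–6 µg/million cells, but at a fixed 6, expect E more than 20% below P in roughly a third of samples.
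5. Add digitonin with pyruvate and malate, and wait about 15 minutes. Add ADP, glutamate and succinate for P. Add oligomycin, then titrate FCCP for E.

A workable flag is E/P or P/E below 0.8. Compare the rates too, because two depressed rates can still agree. If E stays well below P at every dose, first try less oligomycin (at most 50 nM) and check for FCCP overshoot.

**Limits**

The dose pattern and range apply to unfrozen PBMCs in MiR05 medium, with 1 µg/mL oligomycin. They aren't established with less oligomycin or in cryopreserved cells, so check in every setting. Don't count on one donor's dose suiting others. Retest flagged samples at neighboring doses without forcing E/P to 1, since the difference could be real.

**The decision**

If E or both rates recover with less digitonin, reduce the dose. If P is well below E, try more. Keep the dose at which P and E are closest while both remain high.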